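Anyone fitting a free energy curve to simulations would assume that the noise equals the measured sampling error. I would have too. But the model is also imperfect, and with the noise pinned that low, a Gaussian process accommodates the mismatch by making the curve too wiggly.

My reading on supercritical plant extraction has a similar twist. Weaker solvent can lower the final yield, perhaps because the matrix retains some product. Hold that plateau constant and the fit reports mere slowness, so extra time looks like a cure. In each case, the adjustable part pays for the part that was locked.

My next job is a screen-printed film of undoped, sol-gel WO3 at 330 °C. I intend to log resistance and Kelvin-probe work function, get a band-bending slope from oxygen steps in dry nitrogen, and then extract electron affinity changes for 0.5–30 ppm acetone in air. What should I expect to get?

What I am locking, in place of noise or plateau, is the affinity during the oxygen steps. If it actually moves, my slope will be wrong, and the affinity calculated for acetone will compensate. I could report surface dipoles that acetone never made, and unlike in those examples, I can't foresee the sign.

Flame-made, undoped γ-WO3 can give a non-monotonic resistance–work function relation under oxygen, possibly from molecular adsorption, while staying log-linear under acetone. My preparation differs, so I can only suspect the same.

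I'll verify the rig with SnO2, then require my film's R and φ to rise reversibly with oxygen, with ln R linear in φ. If they don't, that series gets no line. Either way, I'll fit acetone at constant oxygen separately, to ln(R/R_air) = Δφ/(mkT). Without a valid reference, that m will be my guide to transduction, and I'll quote affinity only as a range over plausible slopes.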